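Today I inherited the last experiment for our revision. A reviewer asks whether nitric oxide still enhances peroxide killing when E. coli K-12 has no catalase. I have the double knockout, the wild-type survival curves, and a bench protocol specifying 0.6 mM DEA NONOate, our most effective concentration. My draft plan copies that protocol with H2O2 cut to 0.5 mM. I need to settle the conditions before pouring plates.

Why was 0.6 mM best? Mainly because it inhibits nearly all the catalase, whereas 0.06 mM inhibits about half. That advantage disappears in the knockout. The other likely route, in which blocked respiration promotes iron reduction and Fenton damage, saturates near 0.03 mM. Excess NO also protects against peroxide, so my draft would probably have produced a false negative. I should have cut the donor too.

My priority is now 0.06 mM donor with 0.5 mM H2O2, which should be roughly bacteriostatic alone. Around that pair I will build a grid of 0, 0.06, 0.15 and 0.6 mM donor against 0, 0.25, 0.5 and 0.75 mM peroxide. I will treat exponential cells for 45 minutes at 37 °C in LB buffered to pH 8.

Our pH and gas loss could shift the NO exposure. If the oxygen electrode is free, I will find the smallest dose that halts respiration and make sure I span one to five times that amount.

For each pair, I will convert counts to surviving fractions and compute I = log10[S(both) / (S(donor) × S(H2O2))]. Values below zero mean sensitization. When I plot I against donor, I must allow the curve to turn around. At 0.5 mM peroxide, I expect sensitization at 0.06–0.15 mM and little at 0.6 mM. With strongly lethal peroxide, high donor may push I above zero.

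Then I will check the mechanism in the catalase-deficient background. Losing flavin reductase (fre) should remove most low-dose sensitization. Losing both NADH dehydrogenases (ndh and nuo) should cause peroxide hypersensitivity and make both donor extremes protective.

I will report no detectable remaining target only if sensitization is absent throughout. My reply must also acknowledge that these expectations come from one background and medium, that the peroxide far exceeds physiological estimates, and that protection through iron binding remains a hypothesis.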